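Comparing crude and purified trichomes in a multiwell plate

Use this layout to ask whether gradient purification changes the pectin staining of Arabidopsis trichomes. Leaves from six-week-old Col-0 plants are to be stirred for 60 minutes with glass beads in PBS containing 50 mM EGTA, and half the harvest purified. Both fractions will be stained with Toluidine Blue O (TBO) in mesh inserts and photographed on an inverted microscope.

1. Allow about an hour in TBO for both fractions. Purified or not, stirred trichomes mostly look washed out after the 5 minutes that suffice for vortexed ones, and become pinkish purple later. No numbers back this pattern, only microscopy.
2. Give each fraction a separate Ruthenium Red well. Even redness shows that pectin remains, though not necessarily all of it.
3. Split some stirred material, vortex half with beads for 3 × 30 seconds, and stain both halves for 5 and 60 minutes. Faster color after vortexing reveals an effect of handling. If neither colors by 60 minutes, check the dye and the Ruthenium Red wells.
4. Try both fractions at 5, 30, 60 and 120 minutes, and find a time when neither is still darkening. Earlier readings may reflect staining speed.

Is this sure to make the comparison fair? No. The hour brings up the color, but intensities at the plateau have not been shown to be comparable. Photograph both fractions at the shared plateau, and report any difference as one of staining, without converting it to pectin content.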